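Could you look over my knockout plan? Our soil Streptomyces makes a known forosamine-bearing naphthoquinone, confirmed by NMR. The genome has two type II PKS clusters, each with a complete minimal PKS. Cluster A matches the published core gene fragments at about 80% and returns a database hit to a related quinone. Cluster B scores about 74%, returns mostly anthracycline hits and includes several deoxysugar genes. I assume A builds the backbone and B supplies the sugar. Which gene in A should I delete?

Cluster B has its own minimal PKS beside those sugar genes, so it may need nothing from A. At these moderate identities, core scores mainly report ancestry. The producer can lose on every gene and miss the database hit to a related compound.

Run tblastn across the genome with SpnO, SpnN, SpnQ, SpnR and SpnS. If convincing matches to all five sit in B alone, near a glycosyltransferase, hypothesize that B makes the entire molecule. Bring in A only if a required function is absent or an experiment forces you to.

Next, compare expression of both clusters in producing and nonproducing cultures. If B tracks production, delete its ketosynthase, look for loss of product and complement the mutant. Follow the N-acetylcysteine adducts at plus 163.03 and 161.01 Da too. Then express all of B in another host, with and without a SARP activator, since it may otherwise stay silent.

Sugar gene location has had mixed success in other labs, so let your deletion and complementation decide whether it holds here.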